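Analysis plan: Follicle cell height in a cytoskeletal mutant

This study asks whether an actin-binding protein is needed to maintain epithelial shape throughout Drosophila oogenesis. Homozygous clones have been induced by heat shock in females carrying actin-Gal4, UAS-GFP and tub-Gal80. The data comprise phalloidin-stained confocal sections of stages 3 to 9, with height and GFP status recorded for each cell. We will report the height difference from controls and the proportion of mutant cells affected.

The primary analysis will include only chambers before stage 6, staged before heights are examined. Later GFP expression can escape Gal80 repression, so counting all green cells could falsely suggest that the requirement fades with age.

Because this escape rests on a single laboratory's unquantified observation, we will measure it in identically treated flies without FLP. From stage-matched green fractions L (control) and G (experimental), we will estimate the mutant fraction m = (G − L)/(1 − L) and contamination f = 1 − m/G. Height differences would shrink to roughly (1 − f) of their true size. This is only a guide, assuming equal leakage and GFP in all mutants.

Conclusions about later stages will require new clones identified by loss of ubiquitin-driven nuclear RFP. Since handling can create false clones, ovarioles will be separated with needles and pipetted only after fixation, through 1000 µl tips. We will check twin spots, exclude patches with condensed DNA and diffuse nuclear signals, and inspect equally handled clone-free ovaries. Late partial penetrance will be reported only if it persists in these clones.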